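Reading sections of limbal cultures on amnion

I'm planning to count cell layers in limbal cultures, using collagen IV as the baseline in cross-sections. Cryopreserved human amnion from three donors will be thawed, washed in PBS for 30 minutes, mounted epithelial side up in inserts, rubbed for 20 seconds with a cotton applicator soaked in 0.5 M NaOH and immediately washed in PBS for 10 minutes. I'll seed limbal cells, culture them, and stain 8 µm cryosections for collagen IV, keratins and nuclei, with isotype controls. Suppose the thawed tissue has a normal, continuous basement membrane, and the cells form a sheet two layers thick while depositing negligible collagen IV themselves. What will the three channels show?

The collagen IV channel should show a thin, continuous line along the upper face of the amnion, directly beneath the cultured cells. The keratin channel should show a band of cytoplasmic staining two cells thick resting on that line, and the nuclear channel should show two tiers of nuclei within the band. Isotype controls should give only background.

Because the limbal cells deposit negligible collagen IV, your baseline depends on the amnion's own basement membrane surviving the alkali. Could the NaOH strip it away? That would take enough exposure to dissolve or detach a cross-linked collagen network anchored to the underlying stroma, as prolonged soaking or hard scraping might. Here the contact lasts 20 seconds, comes from a cotton applicator and ends with an immediate wash. Alkali breaks down cell membranes and cytoplasm within seconds, while the collagen IV network is much more resistant. The treatment should therefore remove the amniotic epithelium and leave the basement membrane in place, in tissue from all three donors.

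Keratins mark the epithelial cells, so with the original epithelium gone, the positive band represents your limbal sheet. The basal nuclei will lie just above the collagen IV line, with the second tier above them, often somewhat flatter. Below the line, the stroma should be essentially keratin negative. It may show weaker collagen IV staining and occasional nuclei from the amnion's own stromal cells, which do not belong in the count.

Count the nuclei within the keratin-positive band, moving perpendicularly outward from the collagen IV line. Choose flat stretches where the line is sharp, since folds and oblique cuts exaggerate thickness. You should count two layers.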